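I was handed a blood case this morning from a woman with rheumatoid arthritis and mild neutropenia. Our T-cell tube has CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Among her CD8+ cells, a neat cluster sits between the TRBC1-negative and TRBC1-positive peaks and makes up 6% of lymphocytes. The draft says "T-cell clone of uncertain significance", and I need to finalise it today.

First I must change that call to "indeterminate for clonality". Staining TRBC1 alone commonly creates false dim subsets, even in benign blood, so neatness proves nothing. Gating the cluster by its dimness and admiring its uniformity would be circular. I will exclude γδ cells, gate using the other markers, and request TRBC1 and TRBC2 together, with at least 200 gated events. If over 85% carry one isoform, I can report restriction. If they split into a normal mixture, I cannot. Until then, I have neither shown nor excluded a clone.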